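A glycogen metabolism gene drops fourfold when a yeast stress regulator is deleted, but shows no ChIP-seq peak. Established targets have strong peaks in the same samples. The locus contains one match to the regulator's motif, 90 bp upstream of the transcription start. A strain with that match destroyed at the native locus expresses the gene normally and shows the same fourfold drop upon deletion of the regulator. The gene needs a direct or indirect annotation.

Annotate it as likely indirect. Ordinarily, a dependent gene with a proximal motif should remain a candidate direct target despite a missing peak, because crosslinking or antibody recovery can fail at occupied sites. That caution lasts until the site is tested independently, and the edited strain already supplies the test. Destroying the only motif changes neither expression nor dependence on the regulator, so undetected binding there cannot explain the response. Further ChIP or UV footprinting is unnecessary for this call. Record the editing result alongside the absent peak and proceed.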